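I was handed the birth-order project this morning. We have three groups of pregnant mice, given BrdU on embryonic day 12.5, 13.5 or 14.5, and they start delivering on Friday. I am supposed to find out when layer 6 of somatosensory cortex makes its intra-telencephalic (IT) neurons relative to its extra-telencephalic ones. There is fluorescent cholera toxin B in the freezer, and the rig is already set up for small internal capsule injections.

I need positive evidence for IT identity. Small capsule injections mostly catch neurons born on day 13.5 and miss the non-callosal day 12.5 cohort, so calling the leftovers IT could reverse my birth order. I will instead saturate the corpus callosum on postnatal day 5, while IT neurons still have their transient axons there. On day 10, I will calculate the tracer-positive share of each cohort's excitatory layer 6 neurons in the opposite hemisphere. Negatives remain only presumptively extra-telencephalic, and cells that neither route labels get their own column.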